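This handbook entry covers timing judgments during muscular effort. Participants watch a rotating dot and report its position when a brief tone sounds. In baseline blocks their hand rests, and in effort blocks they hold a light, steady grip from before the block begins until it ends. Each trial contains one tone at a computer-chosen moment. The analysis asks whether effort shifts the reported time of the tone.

1. Count the events available to report. When an action and its outcome share a trial, occasionally timing the wrong one shifts means by about the error rate times the delay. Here the grip is continuous and the tone is the only event, so no false-report model is needed.
2. Average reported minus actual tone time for each person and condition, because participants are the independent units.
3. Subtract rest from effort to remove each person's constant clock-reading bias.
4. Report the mean difference, its confidence interval and a paired test, since these answer the question directly.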